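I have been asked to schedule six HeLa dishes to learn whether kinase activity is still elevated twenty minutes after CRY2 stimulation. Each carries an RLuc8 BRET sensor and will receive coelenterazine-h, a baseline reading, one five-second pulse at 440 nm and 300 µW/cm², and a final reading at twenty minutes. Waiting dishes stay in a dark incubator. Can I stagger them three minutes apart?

My stimulus will strike the reporter too, and anything that disturbs signal production can masquerade as a response. This wavelength does suppress RLuc8/coelenterazine-h emission and lift the yellow/cyan ratio, which is why early kinetics call for about 100 ms at 490 nm.

To mislead me, though, the disturbance must still be present when I measure. It clears within about two minutes. My baseline precedes the light, and my endpoint comes some eighteen minutes after recovery. The waiting dishes cannot catch one another's pulses, either. Each dish may well dim briefly, but no number I collect will contain that dip.

I will keep the pulse, stimulate at three-minute intervals, and read the dishes in the same order from minute twenty, comparing each with its own baseline.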